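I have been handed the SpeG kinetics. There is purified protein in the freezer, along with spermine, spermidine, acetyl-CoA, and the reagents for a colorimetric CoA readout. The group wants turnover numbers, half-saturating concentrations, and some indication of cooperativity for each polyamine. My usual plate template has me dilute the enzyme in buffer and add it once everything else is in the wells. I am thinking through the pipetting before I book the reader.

My template needs changing, because polyamine also binds between SpeG's subunits and may ready it for catalysis. Starting polyamine-free could make efficiency look about a thousand times too low and give spermine a misleading sigmoid. I will include the test polyamine in every enzyme dilution, count its carryover, pre-incubate at each assay concentration, and add acetyl-CoA last. The necessary wait is unknown, so I will extend it until rates level off. Since priming's own contribution is uncertain, I will run matched unprimed wells and record both addition orders.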